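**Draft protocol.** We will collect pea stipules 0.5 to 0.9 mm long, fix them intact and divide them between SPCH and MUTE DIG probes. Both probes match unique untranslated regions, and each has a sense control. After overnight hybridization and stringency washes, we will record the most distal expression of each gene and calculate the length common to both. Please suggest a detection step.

**Comments.** Cross-hybridization between these related genes would be most reviewers' concern, but the unique probe regions answer it. My attention goes to "most distal". An extreme value can hang on a single faint object, so overlooking rare positives pulls it inward however good the main pattern looks. A few undetected SPCH cells could thus remove much of your common length and suggest that the genes occupy distinct bands.

Colorimetric detection can truncate the SPCH domain in this way in leaf primordia, hiding overlap with MUTE, probably because it is too insensitive for isolated cells above the basal zone. That is unproven for stipules, but justifies amplified fluorescence even for these single-probe samples:

1. Set aside a few stipules for NBT/BCIP, to see whether the methods differ here.
2. Quench the rest with hydrogen peroxide, and block.
3. Apply mouse anti-DIG, then peroxidase-conjugated anti-mouse, washing after each.
4. Develop with Alexa Fluor 488 tyramide, keeping sense controls blank.
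5. Leave for two days in 1% Calcofluor White in ClearSee.
6. Acquire confocal stacks from base to tip, and measure to the farthest epidermal cell with clustered dots.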